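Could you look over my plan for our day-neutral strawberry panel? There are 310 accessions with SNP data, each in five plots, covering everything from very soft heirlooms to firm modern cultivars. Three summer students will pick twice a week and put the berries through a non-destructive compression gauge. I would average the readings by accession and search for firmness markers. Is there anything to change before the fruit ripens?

Yes, teach your students to score skin and flesh separately by hand. The gauge alone may miss loci that those scores reveal. It may blend the tissues with berry size and turgor, and some loci appear to push skin and flesh in opposite directions.

1. Practise together until everyone applies two nine-point scales alike, using a thumb rub for fragile to strong skin and a light squeeze for soft to firm flesh.
2. On picking day, take three ripe primary or secondary berries per plot. Gauge them first, then score them, logging student and date.
3. Replace simple averages with adjusted means from a separate model for each trait, with accession fixed and date and student random. Weight these by replication.
4. For all three traits, calculate heritability and correlate genomic predictions with held-out means across roughly 100 random 80:20 splits.

Base your marker search on the two scores unless the gauge equals them in step 4. That check matters because the advantage of hand scoring has not been established across sites, seasons or gauges.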